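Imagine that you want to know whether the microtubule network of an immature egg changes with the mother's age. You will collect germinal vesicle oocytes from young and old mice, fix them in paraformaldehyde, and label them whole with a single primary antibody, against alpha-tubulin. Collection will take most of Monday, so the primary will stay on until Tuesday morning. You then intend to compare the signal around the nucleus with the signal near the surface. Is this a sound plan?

It is, and the reason lies in the target. For some proteins of the cytoplasmic lattices, PADI6 and MATER among them, this very schedule draws a false ring around the oocyte and leaves the middle faint. For those, you would start staining at once and allow the primary just an hour at room temperature. Because laboratories disagree in their results, you would also divide a batch and check the short schedule against the long one.

But look at what is in our tube. We have only anti-alpha-tubulin, and tubulin in these oocytes looks much the same after an hour as after a night. So we can use the ordinary procedure.

On Monday, fix the freshly collected oocytes for 30 minutes in 4% paraformaldehyde. Wash them, then permeabilize for 30 minutes in 0.5% Triton X-100. Next, give them three washes of five minutes each in PBS with 1% BSA and 0.5% normal goat serum. Move them into the tubulin antibody and leave them at 4 °C, in a humid chamber so that the drops do not dry.

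On Tuesday, wash off the primary and apply the secondary for an hour at room temperature. Wash again and mount. Image young and old oocytes with the same laser power and gain, choosing a plane through the nucleus, and measure your two regions by the same rule in every cell. As in any comparison, handle the age groups side by side throughout.

Notice how far this reassurance extends. Since tubulin tolerates the long incubation, a beautiful microtubule image could never tell you that a lattice protein in another channel was correctly placed. Our question, however, concerns microtubules alone. Put the primary on, go home on Monday evening, and finish on Tuesday.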